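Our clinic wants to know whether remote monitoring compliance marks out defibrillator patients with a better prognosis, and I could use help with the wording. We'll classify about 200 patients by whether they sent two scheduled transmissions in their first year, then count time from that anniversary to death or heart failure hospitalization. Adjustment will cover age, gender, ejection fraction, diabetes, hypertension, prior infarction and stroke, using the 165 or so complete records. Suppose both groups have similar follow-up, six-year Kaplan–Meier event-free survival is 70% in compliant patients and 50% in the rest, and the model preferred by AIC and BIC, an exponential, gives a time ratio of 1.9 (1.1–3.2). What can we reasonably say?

The first step to examine is the compliance label, because sending two transmissions requires surviving long enough to send them. Counting that year as follow-up would give compliant patients a built-in advantage. Here the clock starts at the anniversary, after classification is complete, so that bias is avoided. The findings apply to patients alive and under follow-up at one year.

The label also records more than use of a monitor. Patients who transmit may be less frail, better supported and more consistent with medication, and a first-year admission could itself cause a missed transmission. Such differences could plausibly explain much of the association, and the listed covariates would not remove them. That would undermine a claim that monitoring prevents events, but the clinic is asking whether compliance marks out a better prognosis, which it can do whatever the cause.

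Dropping about 35 incomplete records and assuming a constant hazard could also shape the estimate. However, survival of 70% and 50% implies a time ratio of ln(0.50)/ln(0.70), roughly 1.9, matching the adjusted result. Substantial distortion would require the excluded patients to behave very differently or the curves to depart markedly from the model, and nothing given suggests either. The wide interval is the more practical limitation.

It is therefore reasonable to call compliance a favourable prognostic marker in this clinic. Suitable wording would be: "Among defibrillator patients followed beyond one year, first-year remote monitoring compliance was associated with longer survival free of heart failure hospitalization. Event-free survival six years after that landmark was 70% versus 50%. In approximately 165 patients with complete records, the adjusted time ratio was 1.9 (95% confidence interval 1.1–3.2), equivalent under the exponential model to a hazard ratio of about 0.53. This observational association does not establish that improving compliance would improve outcomes."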